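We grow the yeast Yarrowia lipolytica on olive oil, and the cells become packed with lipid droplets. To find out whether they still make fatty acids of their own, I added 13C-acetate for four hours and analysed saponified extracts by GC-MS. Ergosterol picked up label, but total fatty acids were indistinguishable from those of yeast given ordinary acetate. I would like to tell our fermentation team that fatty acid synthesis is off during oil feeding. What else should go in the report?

Hold that conclusion for now. Your droplets contain a great deal of imported fatty acid, and any newly made molecules are averaged into it. The same acetate input that visibly labels a small ergosterol pool could disappear there. This is the likely reason serum-grown trypanosomes show 13C only in sterols despite putting similar amounts into fatty acids. That ratio may not hold for yeast, so measure yours.

Quantify the carbon in each pool. Divide a plausible, independently obtained tracer carbon input by each total, and compare the predicted excess with variation among your controls. If they are close, repeat the feed with [1-14C]acetate, for which natural background is negligible.

Wash the cells, extract and transesterify their lipids, and separate methyl esters from sterols by thin-layer chromatography. Divide each band's dpm by the medium's dpm per nmol of total acetate, then normalise to time and biomass.

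Report the GC-MS result as below detection, with only an upper bound on incorporation. Even the radioactive rate describes retained acetate alone and misses synthesis from oil-derived carbon.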